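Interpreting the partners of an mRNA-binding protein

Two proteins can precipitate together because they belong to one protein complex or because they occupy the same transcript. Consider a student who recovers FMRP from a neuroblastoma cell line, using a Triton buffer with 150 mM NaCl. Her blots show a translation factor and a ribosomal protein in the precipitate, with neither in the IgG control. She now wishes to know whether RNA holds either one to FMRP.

Most people would add RNase A to this lysate and call any surviving partner RNA-independent. However, compact particles can protect their RNA even against 100 µg/mL enzyme. Before interpreting survival, digest at 150, 450 and 600 mM NaCl, pairing each digest with an untreated sample at identical salt. Express the digested partner/bait ratio as a fraction of the untreated ratio. A fraction that falls only at high salt reveals a protected RNA bridge, provided the untreated sample keeps the partner. Because the prevalence of protection is uncertain, test every resistant partner this way.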